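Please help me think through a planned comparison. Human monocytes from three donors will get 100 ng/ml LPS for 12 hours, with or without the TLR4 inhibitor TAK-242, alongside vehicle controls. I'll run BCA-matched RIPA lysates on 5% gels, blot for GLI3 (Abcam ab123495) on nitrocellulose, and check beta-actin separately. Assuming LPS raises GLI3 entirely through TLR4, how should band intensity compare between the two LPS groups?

I picture a monocyte settling onto plastic as TAK-242 enters and binds covalently to TLR4's intracellular domain. When LPS arrives, the receptor engages it but cannot recruit its adaptors, so both MyD88 and TRIF signalling stay quiet. Its uninhibited neighbour signals within minutes and, on your assumption, accumulates GLI3 over the following hours.

Could the inhibited cell escape by hour twelve? It makes new receptors, but drug left in the medium should catch most of them. A head start for LPS would matter more, and pretreatment prevents that. Adherence also stimulates the cell, but the vehicle controls share that experience.

I also wonder whether the antibody could see another protein of similar size. To hide the difference, that protein would have to dominate the band and resist TLR4 inhibition. Nothing here suggests that, although knockdown would be needed to prove the band's identity.

I expect a weaker GLI3 band with LPS plus TAK-242 than with LPS alone in each donor, approaching vehicle levels if inhibition is complete. Add roughly 1 µM inhibitor 30–60 minutes before LPS, leave it in, and compare the full-length band near 190 kDa. Run actin on a higher-percentage gel, since it travels near the front at 5%.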